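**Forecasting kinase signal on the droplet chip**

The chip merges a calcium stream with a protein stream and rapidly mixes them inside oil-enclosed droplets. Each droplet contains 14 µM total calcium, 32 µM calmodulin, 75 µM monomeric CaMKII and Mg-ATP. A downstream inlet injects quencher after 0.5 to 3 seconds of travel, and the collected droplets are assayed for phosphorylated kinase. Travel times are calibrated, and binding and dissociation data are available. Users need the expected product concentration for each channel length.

A hasty forecast can promise a hundred times more product than a full kinetic calculation. It does so by assigning each droplet its equilibrium amount of calcium-saturated calmodulin (CaM4) at the instant of mixing. Making CaM4 the only binding partner pulls the number down a few times, which leaves most of the inflation in place.

1. **Treat each droplet as closed.** Free and bound calcium must add up to 14 µM, because nothing replaces ions captured by protein.

2. **Follow each lobe kinetically along the channel.** Use mass action for zero, one or two ions on each lobe, giving nine free states and nine kinase complexes. Together with calcium conservation, this makes the largest correction. The probable explanation is that slowly filling C-lobes hoard the limited calcium while N-lobes hold it only fleetingly.

3. **Tie calcium binding to kinase binding.** Require Kd(Ca, free calmodulin) × Kd(kinase, after loading) = Kd(Ca, bound calmodulin) × Kd(kinase, before loading), so that no cycle creates energy. Affinities do not fix speeds, so fit the dissociation data to assign on and off rates.

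4. **Allow occupied subunits to pair and react.** Assign roughly 1 per second to CaM4 complexes and 0.05 to 0.1 per second to those with one filled lobe, which are weaker activators. Read product at each travel time.

5. **Test the uncertain inputs.** Sample them and order them by partial rank correlation with product at the quench inlet. Include pairing affinity and kinase affinity for empty calmodulin, since both can influence the forecast.

6. **Audit the simulated droplet.** Graph free calcium and every occupancy. More than 3.5 µM CaM4 in all its forms reveals a bookkeeping error.

7. **Verify with several channel lengths.** The quoted gap is theoretical and assumes well-mixed monomers. Calculate it afresh if the chip is used with holoenzymes, calcium pulses or clamped free calcium.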